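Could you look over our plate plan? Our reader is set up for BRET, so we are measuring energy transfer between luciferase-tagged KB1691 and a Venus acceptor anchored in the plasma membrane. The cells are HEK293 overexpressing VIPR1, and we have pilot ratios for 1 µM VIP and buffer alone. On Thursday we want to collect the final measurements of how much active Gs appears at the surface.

Add a Gq/11 block. VIPR1 activates Gq/11 too, and KB1691 responds to it, so VIP minus buffer overstates Gs.

Pretreat cells with 1 µM YM-254890 for 30 minutes at 37°C, alongside matched DMSO controls, and maintain that concentration throughout acquisition. Run VIP and buffer wells under each pretreatment. Correct the ratios for baseline, subtract the corresponding buffer trace, and report the response remaining in YM-254890 as Gs.

The evidence comes from split luciferase, but BRET follows the same recruitment. Overlay your treated and control curves to check the contribution in your format.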